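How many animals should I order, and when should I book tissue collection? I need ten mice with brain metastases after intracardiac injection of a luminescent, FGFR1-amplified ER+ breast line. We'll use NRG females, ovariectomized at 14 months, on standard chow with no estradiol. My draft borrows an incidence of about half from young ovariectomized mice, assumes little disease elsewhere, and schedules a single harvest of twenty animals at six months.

Both your number and your date rest on rates imported from a different host population. Those rates describe how cells fared in particular animals, and even an apparently basic growth requirement may change in others. By using young mice to forecast old ones, you may be underestimating tumor growth while overestimating how many animals will reach harvest. You could arrive at six months having already lost much of the tissue you wanted.

Aged NSG mice can develop ER+ metastases in both brain and body with no estradiol, and ovariectomy makes little difference. The cause is an open question and the evidence is narrow, so for NRG mice this is grounds for a pilot at the matching age. Prepare for extracranial disease in most animals, and for roughly a third to die of age-related causes.

For k affected survivors, inject N = k/(s × p), where s is survival and p is incidence among survivors. Provisional values of 0.65 and 0.8 give 20 mice for an expected ten, or 25 for 90% assurance. Your total is thus close by accident, but the single late harvest is unsafe. Allow several months for brain lesions, image head and body separately, and arrange to collect tissue whenever a mouse reaches a humane endpoint for systemic burden. Place the full order once the pilot has supplied both rates and shown how early body disease forces collection.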